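Can a dimmer cell be the busier one? I read that small mouse abdominal macrophages, stained cold, display less of the fat transporter CD36 than large ones, yet take up more fatty acid. Possibly they keep a reserve inside, beyond the stain's reach.

Likewise, bacteria strongly expressing the fluorescent reporter EcFbFP in minimal medium can fade while its promoter stays active, partly because the protein is degraded. The mechanisms differ, but each visible pool can misrepresent a rate, perhaps because material goes elsewhere.

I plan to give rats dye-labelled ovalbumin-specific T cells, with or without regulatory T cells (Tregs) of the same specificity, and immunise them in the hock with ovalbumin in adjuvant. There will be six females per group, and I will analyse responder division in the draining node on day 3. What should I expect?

I too would be inferring a rate from one pool, whose size depends on losses as well as gains. The node corresponds to the macrophage surface, and emigration to reporter breakdown, except that my missing cells can still be found.

In mouse viral encephalitis, antigen-specific Tregs appear to detain divided responders while also restraining division. My Treg nodes might therefore hold more cells with less dye, falsely suggesting stimulation. For rats given adjuvant, that is only a suspicion.

To settle it, I will time division and emigration in a responder-only pilot, then harvest at least three to five rats per group on consecutive days spanning both. I need absolute counts and dye profiles from node, spleen and, if feasible, injection site. A surplus confined to the node would suggest retention. Less dilution with lower counts throughout, and unchanged apoptosis, would support suppression.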